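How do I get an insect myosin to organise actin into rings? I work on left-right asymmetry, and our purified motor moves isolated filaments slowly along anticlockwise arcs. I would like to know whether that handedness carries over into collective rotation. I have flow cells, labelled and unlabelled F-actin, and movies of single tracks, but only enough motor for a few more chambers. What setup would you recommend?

The natural move is to pack the surface with actin so that filaments collide as often as possible. That tends to postpone rings and reduce their number. Actin initially streams along the perfusion axis, and a crowded stream appears to be harder to curve away from. I would spend your chambers this way.

1. Using sparse filaments, increase the motor coating until the tracks stop getting tighter. Divide 115 by their curvature in degrees/µm for a rough lower estimate of ring diameter in µm. A weakly curving motor may never make rings.

2. Set the density near 15 filaments/µm², around the onset of collective movement. This is your most important choice. Start with about 2.4 µM unlabelled F-actin plus a trace of labelled filaments, then check what actually bound: density = labelled count/(area × labelled fraction).

3. Let the actin attach without ATP, rinse away the unbound filaments, and only then supply ATP. Dense actin introduced along with ATP and left unwashed favours lasting two-way streams. Gentle pipetting might help, though that is untested. Leave out methylcellulose, which can destabilise rings at 0.5% or above.

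4. Film from ATP addition under low illumination. A fast motor needs a 15–20 minute movie, scored after ten minutes because some early rings dissolve. For your slow motor, allow 60–90 minutes.

5. Check that each ring holds its position and turns anticlockwise, matching your single tracks. It is normal for roughly a tenth of its filaments to travel the other way.

6. If streams persist, use less actin and check your rinse. If filaments merely circle on their own, use more.

These settings derive largely from one fast plant myosin, and the lowest workable density is unknown. Use any spare chambers to bracket the target with your own motor and filament lengths.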